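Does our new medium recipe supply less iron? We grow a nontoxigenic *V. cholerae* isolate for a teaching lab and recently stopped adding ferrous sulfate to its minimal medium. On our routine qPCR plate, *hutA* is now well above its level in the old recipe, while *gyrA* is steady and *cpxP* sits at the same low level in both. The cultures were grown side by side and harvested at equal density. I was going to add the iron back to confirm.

Lower iron availability is the natural reading, and adding it back is the right confirmation.

High *hutA* becomes misleading when the Cpx envelope stress response is active. That happens in RND efflux mutants in LB, where CpxR raises this gene while other Fur targets remain flat. Since iron also silences Cpx in those cells, sorting out the cause takes several Fur targets and a *cpxR* deletion. Your *cpxP* is low and unchanged, which shows that the recipe change has not switched Cpx on. You have no reason to build extra strains.

Split one starter culture among the old medium, the new medium, and the new medium with freshly prepared ferrous sulfate at the original concentration. Repeat with independent starters and collect RNA at matched density. For each sample, subtract the *gyrA* Ct from the *hutA* Ct, then subtract the corresponding value for the old medium to obtain ΔΔCt. With efficiencies near 100%, relative expression is 2^(−ΔΔCt).

If supplementation returns that value to about one, report iron-responsive derepression in the new recipe. Compare growth curves before claiming that iron also limits growth.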